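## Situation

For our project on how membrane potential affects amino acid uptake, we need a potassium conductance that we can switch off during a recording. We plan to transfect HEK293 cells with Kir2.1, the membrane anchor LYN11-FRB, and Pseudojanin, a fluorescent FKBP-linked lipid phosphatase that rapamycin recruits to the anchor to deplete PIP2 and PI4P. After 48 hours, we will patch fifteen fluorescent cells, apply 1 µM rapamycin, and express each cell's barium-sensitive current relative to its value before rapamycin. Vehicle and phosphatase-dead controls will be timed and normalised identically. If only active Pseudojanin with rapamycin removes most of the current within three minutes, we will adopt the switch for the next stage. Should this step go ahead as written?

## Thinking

Let's start with rapamycin, because besides joining FKBP to FRB it inhibits mTOR, which regulates amino acid transport. That sounds awkward for your project, but this step measures only potassium current over three minutes. The phosphatase-dead cells get the same drug, so any effect of mTOR inhibition, direct channel block or protein crowding at the membrane would appear there too. Solvent effects and rundown from dialysing the cell would show in the timed vehicle recordings.

What about Pseudojanin before recruitment? It is an active enzyme sitting in the cytosol for two days, so it could lower resting PIP2, and normalising would hide a smaller starting current. Results on such activity before recruitment differ between labs. However, Kir2.1 is known to bind PIP2 tightly, which should protect it against modest depletion. You also need a measurable barium-sensitive baseline to calculate each ratio, so a silenced channel would be obvious. That tight binding might slow the switch, but your three-minute criterion tests precisely that.

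Then there is the fluorescence, which reports Pseudojanin without guaranteeing the other two plasmids. Cells lacking Kir2.1 will have little inward rectifier current, and cells lacking the anchor will fail to respond. Neither creates a false success. Could barium do so by lingering after a baseline measurement? It would linger in the controls as well, and they would fail your rule. Endogenous barium-sensitive currents are usually tiny beside overexpressed Kir2.1, so I would drop that worry too.

The remaining thought is that these lipids regulate other membrane proteins, possibly including your transporter. The dead enzyme cannot control for that, since it leaves the lipids intact. This is a real risk when you eventually attribute a change in uptake to voltage, but it depends on the transporter and belongs to the design of that experiment. It cannot undermine the present claim that the conductance switches off.

I am fairly confident that a pass here would mean what you want it to mean, and fifteen cells should readily reveal so large an effect. Yes, go ahead as written.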